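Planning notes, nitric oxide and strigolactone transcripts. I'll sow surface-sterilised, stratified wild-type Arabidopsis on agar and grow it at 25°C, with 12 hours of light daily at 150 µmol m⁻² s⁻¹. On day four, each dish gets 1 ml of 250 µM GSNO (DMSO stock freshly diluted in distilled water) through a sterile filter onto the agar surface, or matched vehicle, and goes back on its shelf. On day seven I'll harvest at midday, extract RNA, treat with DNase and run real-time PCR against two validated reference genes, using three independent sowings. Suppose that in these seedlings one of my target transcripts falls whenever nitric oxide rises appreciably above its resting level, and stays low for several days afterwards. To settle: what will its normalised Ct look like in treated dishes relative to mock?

Your normalised Ct reports how much target RNA remains at harvest relative to the references, with less RNA giving a later Ct. If the donor delivered no nitric oxide, treated and mock dishes would look alike even for a responsive gene, so delivery is worth thinking through.

GSNO releases nitric oxide through light exposure, trace metals and reactions with cellular reductants, and it can also transfer its nitroso group to thiols. Yours is freshly diluted and sits against living tissue at 25°C under daily illumination. Each dish receives 250 nmol, which would eventually average roughly 10 µM in 25 ml of agar, but the surface roots initially meet something much nearer 250 µM. Release would have to be almost entirely suppressed to leave them at resting levels, and these conditions favour it.

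The donor may be largely spent by day seven. That would hide a brief response, but you have specified a transcript that stays low for several days, so an early pulse is enough to cover your three-day wait. Nitric oxide need not be present at harvest.

Could something else shift the Ct? DMSO and wetting are matched by the vehicle, time of day by the midday harvest, and RNA input by the validated references, while DNase limits genomic signal that could mask a fall. Glutathione products could matter when attributing an unknown gene's response, but there is no particular reason for them to cancel this one.

Expect a higher normalised Ct in treated dishes than in mock. With ΔCt defined as target minus reference, the treated-minus-mock ΔΔCt will be positive and relative expression below one. The size depends on the repression, at about one cycle for a halving and two for a fourfold fall.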